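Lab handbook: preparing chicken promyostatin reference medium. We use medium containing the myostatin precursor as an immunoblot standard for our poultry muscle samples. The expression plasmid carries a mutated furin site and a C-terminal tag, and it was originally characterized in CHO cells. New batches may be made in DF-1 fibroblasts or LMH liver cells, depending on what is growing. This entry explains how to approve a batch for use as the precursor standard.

1. Blot reduced medium from empty-vector, wild-type and mutant cultures of every producer line, alongside CHO. Proteases differ among hosts, so resistance to cleavage may not transfer.
2. Scan the whole precursor for two arginines separated by two residues, because backup sites could yield mature-sized protein. These motifs are only candidates until tested.
3. Compare mature/(mature + precursor) signal between mutant and wild type within each line, because baseline processing varies.
4. Approve the batch only if mature protein is negligible. Otherwise, change the host or construct, since the standard is a mixture.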